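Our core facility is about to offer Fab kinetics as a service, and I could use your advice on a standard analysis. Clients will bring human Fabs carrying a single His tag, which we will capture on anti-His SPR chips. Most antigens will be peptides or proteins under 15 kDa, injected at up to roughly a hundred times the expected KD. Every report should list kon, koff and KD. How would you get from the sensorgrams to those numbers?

Build the service around separate fits of association and dissociation. In this format, some Fab-antigen pairs lose signal while concentrated antigen is still flowing, most noticeably when the antigen is a small peptide. Double referencing leaves that decline in place, and the usual global 1:1 model has no way to represent it.

1. Collect a two-fold series in duplicate, subtracting the reference channel and buffer blanks.
2. Have the operator view the strongest injections and end each association window before any decline starts.
3. Fit those windows with y = Beq × (1 − exp(−kobs × t)), where Beq is the plateau. The slope of kobs versus concentration is kon.
4. Obtain koff from dissociation alone. Fix the endpoint at zero, freeing it only where the artifact shifts the final baseline.
5. Report koff/kon as KD. For binding too fast to fit, report KD from a one-site fit of the plateaus reached before the decline.

The values are reproducible, though they may retain some bias. Make these five steps your default template, and print the fitting windows on each client's report.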